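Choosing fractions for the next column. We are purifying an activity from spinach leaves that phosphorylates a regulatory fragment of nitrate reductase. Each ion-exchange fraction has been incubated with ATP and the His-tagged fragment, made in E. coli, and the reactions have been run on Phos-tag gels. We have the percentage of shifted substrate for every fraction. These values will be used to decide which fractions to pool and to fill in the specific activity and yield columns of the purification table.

Establish the substrate's starting shift before pooling anything. E. coli can phosphorylate a fragment that has no kinase domain. That phosphate would make inactive fractions look active and give protein-poor fractions falsely high specific activities. How often this happens is poorly documented, so test your batch.

1. Run the fragment alone, with and without alkaline phosphatase, on Phos-tag and ordinary gels. A phosphatase-sensitive slow band unique to Phos-tag reveals existing phosphate.
2. If you find one, treat the stock until that band stops fading, which frees occupied sites. Omit treatment if the kinase needs a priming phosphate.
3. Use untagged phosphatase and remove it by repurifying the fragment on Ni-NTA, because carryover would hide activity. Dialyze into kinase buffer without phosphate or EDTA.
4. Reassay the fractions with no-fraction and time-zero controls, since some shift may survive treatment.
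5. Calculate f = slow/(slow + fast). Multiply f(end) − f(zero) by the amount of substrate to obtain the product formed.
6. Base pooling, yield and specific activity on that net product, measured while it still rises linearly with time. Only the increase comes from the fraction.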